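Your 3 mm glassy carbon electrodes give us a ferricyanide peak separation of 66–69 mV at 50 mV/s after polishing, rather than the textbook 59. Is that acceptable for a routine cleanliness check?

Yes, 66–69 mV at 50 mV/s is a good result for polished glassy carbon, and you can use the electrodes as they are. The textbook 59 mV assumes fully reversible electron transfer at 25 °C with no solution resistance. Finite kinetics and a little uncompensated resistance normally add several millivolts, so further polishing is unlikely to gain you anything useful.

For a routine check, I would do the following:

1. Keep the conditions fixed so that results are comparable from day to day. Your present solution is fine, and a common choice is 1 mM ferricyanide in 0.1–1 M KCl, protected from light.
2. Use a potential step of 1–2 mV and read the same cycle each time. Your 3 mV spread is already close to the resolution of many default methods.
3. Set a pass limit of about 75–80 mV, with an anodic to cathodic peak current ratio of 0.9–1.1.
4. Log the peak current too, since it reveals bubbles or a wrongly prepared solution. Expect about 11–12 µA for 1 mM ferricyanide on a 3 mm disc at your scan rate.

If an electrode later exceeds the limit, polish it for a minute or two on 0.05 µm alumina, rinse, sonicate the tip briefly in water, and retest. If all your electrodes shift together, check the solution and reference junction first. It also helps to run the check just before use, because freshly polished carbon picks up contaminants while standing in air.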